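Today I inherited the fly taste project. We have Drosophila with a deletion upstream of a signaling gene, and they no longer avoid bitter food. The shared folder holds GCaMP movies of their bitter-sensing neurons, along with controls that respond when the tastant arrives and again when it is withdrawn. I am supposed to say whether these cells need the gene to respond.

A quick verdict could label any surviving signal gene-independent, when this deletion may leave some function in these cells despite the feeding defect. I will image a verified null alongside it and calculate (F − F0)/F0 separately for arrival and withdrawal, each against its preceding baseline. One overall peak could hide a lost phase. If the sensor's driver depends on the gene, nulls may be dim, so I will keep faint flies, expose longer with matched controls, and check that a normal response would clear the noise. Requirement gets judged from the null.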